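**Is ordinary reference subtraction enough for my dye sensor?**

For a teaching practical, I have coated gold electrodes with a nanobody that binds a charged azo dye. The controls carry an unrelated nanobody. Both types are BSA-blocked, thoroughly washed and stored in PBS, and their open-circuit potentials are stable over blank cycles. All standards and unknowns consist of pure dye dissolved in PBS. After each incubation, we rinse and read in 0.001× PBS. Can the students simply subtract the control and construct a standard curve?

**Best answer**

Yes, they can, and your electrode preparation can stay as it is.

Stable blanks can be misleading when the samples contain protein, either as the analyte or in a matrix such as serum. Protein contact can shift a nanobody control's potential even after BSA blocking and rinsing, so protein-free blanks miss an error that subtraction then passes into the result. That is when overnight conditioning with dilute lysozyme is worth trying.

Your samples contain only a small dye and PBS. The electrodes meet no new protein between baseline and reading, so that trigger is missing, and your PBS blank really does match the sample matrix.

Have the class work through these steps.

1. Let both electrodes settle, and use the same reference electrode and batch of reading solution throughout. Small salt differences matter in such a dilute electrolyte.
2. Take a baseline after a mock incubation in PBS and the normal rinse. Repeat the cycle several times to measure blank scatter.
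3. Apply the standards from lowest to highest, keeping incubation time, temperature and pH constant.
4. Rinse identically each time and read after a fixed delay, because bound dye can dissociate.
5. Find each electrode's change from baseline, and plot both changes. As in any assay, the control indicates whether the dye itself sticks nonspecifically.
6. Calculate response = sensing change − control change, and fit a curve using several independently coated pairs.
7. Place the detection threshold three standard deviations from the mean blank response, on the side toward which binding moves the signal.
8. Run unknowns on fresh pairs from the same batch, along with one known solution to check the calibration. Dilute any that exceed the standards.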